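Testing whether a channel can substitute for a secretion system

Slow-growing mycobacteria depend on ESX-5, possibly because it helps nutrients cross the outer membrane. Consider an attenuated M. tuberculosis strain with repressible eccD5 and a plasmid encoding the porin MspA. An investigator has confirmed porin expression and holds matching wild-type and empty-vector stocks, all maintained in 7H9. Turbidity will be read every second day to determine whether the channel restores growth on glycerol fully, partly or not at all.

The decisive step is to leave both zinc and copper out of the medium. At ordinary 7H9 levels, each can inhibit the porin-expressing conditional strain, making complete rescue appear partial. Repression is not required for this sensitivity, and wild type expressing MspA does not reveal it.

One litre of suitable medium contains 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g each of monosodium glutamate and ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, and 0.5 mg each of biotin and CaCl₂, plus 0.5% glycerol and 0.01% tyloxapol. All strains grow less well in it. Iron is tolerated and may be restored as 40 mg/L ferric ammonium citrate.

Cultures receive three days with or without 100 ng/mL anhydrotetracycline before washing and dilution to OD600 0.01. Antibiotics are matched, and anhydrotetracycline is renewed weekly. Rescue means glycerol-dependent growth equal to that of unrepressed controls while the repressed vector strain stays inhibited, with EccD5 still depleted and the lipid PDIM retained.

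Because this guidance derives from a single strain, each metal should also be added back individually.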